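A bright patch beside the nucleus is how the copper pump ATP7A normally appears in stained fibroblasts. The patch depends on the protein being concentrated in the Golgi. A variant spread through the cell can be invisible, although a Western blot finds a normal amount.

Similarly, a nuclease scored by its killing of fission yeast can seem inactive when it cuts near an expendable chromosome tip. The cells replace the tip and live. In each case the thing sought is present, but a second requirement for seeing it goes unmet.

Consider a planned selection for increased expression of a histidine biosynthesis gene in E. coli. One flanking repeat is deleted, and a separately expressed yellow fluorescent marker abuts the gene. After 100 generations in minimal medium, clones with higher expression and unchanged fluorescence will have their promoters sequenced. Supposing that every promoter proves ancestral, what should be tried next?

Before searching for distant regulators, ask how extra copies were excluded. The marker reveals them only if it falls inside the duplication, much as staining needs concentration and killing needs an irreparable loss. Since yellow protein supplies no histidine, duplications without it are still favoured. A regulator hunt could be chasing an effect of dosage.

Deleting the repeat eliminates only the main source of duplications. Repeat-independent ones can still outpace useful substitutions and separate immediate neighbours. Thus a rise in yellow supports amplification, but its absence does not demonstrate single copy.

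Return to the same clones, avoiding unselected passage, and quantify the biosynthetic gene by qPCR against a distant single-copy locus, relative to the ancestor. If extra copies match the fold increase in expression, amplification alone is indicated, and junction sequencing should confirm the boundaries. Search further upstream and for trans-acting changes in clones whose dosage cannot explain their expression.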